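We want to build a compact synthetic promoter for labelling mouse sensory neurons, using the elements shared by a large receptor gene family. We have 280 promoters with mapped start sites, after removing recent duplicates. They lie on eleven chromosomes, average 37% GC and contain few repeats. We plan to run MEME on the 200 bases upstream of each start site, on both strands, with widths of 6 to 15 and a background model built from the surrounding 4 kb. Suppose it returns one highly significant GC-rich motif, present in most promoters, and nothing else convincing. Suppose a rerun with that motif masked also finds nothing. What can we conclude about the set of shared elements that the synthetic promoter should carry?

With 280 promoters and mapped start sites, this is a strong dataset, and one motif survives against a local background. The tempting reading is that the family shares a single element, so the synthetic promoter needs only copies of that.

If that construct were built correctly and failed to label the neurons, where would the inference have broken? Recent duplicates could manufacture a motif, but they have been removed. Repeats are scarce, and eleven chromosomes argue against one peculiar cluster. The strong motif could have overshadowed others, but masking addresses that. I therefore expect the GC-rich motif to be real. The likelier failure is a second element that MEME could barely see.

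At 37% GC, a GC-rich word is rare by chance and stands out, whereas a short AT-rich word is commonplace. The homeodomain core TAAT should occur about four times in each 200-base window, counting both strands. A functional site with that core and tolerant flanks would add little to the chance matches. The background model correctly discounts such words, but cannot tell which copies work. MEME also gives no credit for a consistent distance from the start site. Masking changes none of this, so the second search shares the first one's blind spot.

That possibility is more than theoretical here. These sound like olfactory receptor genes, for which a GC-rich O/E-type site working alongside an AT-rich homeodomain site is biologically plausible.

I would conclude that the motif is one candidate component, and that the full set remains undetermined. I would base the construct on a short native promoter, retaining the motif and its AT-rich surroundings. Before trimming it, I would make one check, asking whether short AT-rich words cluster at particular distances from the start sites more than in composition-matched controls. I am confident that the searches cannot establish sufficiency, and think a missed homeodomain-type element is more likely than not.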